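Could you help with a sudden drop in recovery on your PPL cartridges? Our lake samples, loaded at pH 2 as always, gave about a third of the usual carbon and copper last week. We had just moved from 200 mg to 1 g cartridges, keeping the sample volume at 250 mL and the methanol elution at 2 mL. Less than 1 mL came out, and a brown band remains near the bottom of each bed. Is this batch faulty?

The batch is very unlikely to be faulty. You have five times as much sorbent, and 2 mL of methanol is too little to elute it. A 1 g bed holds back over a millilitre, and the brown band is your organic matter, carried down the cartridge but stopped short of the outlet.

You can probably rescue last week's samples:

1. Put an acid-washed vial under each cartridge. If you cannot elute today, cap the cartridges and keep them cold and dark.
2. Add 2 to 3 mL of methanol and let it soak for about five minutes.
3. Continue at 1 to 2 mL/min until you have used 8 to 10 mL, then push out the remainder with gentle pressure. The band should leave with the solvent, although a faint stain is normal.
4. Collect another 3 mL separately. If this contains less than about 5% of the recovered carbon and copper, elution is essentially complete.
5. Combine the main eluate with the original, or add their measured amounts. Evaporate the aliquot for carbon completely, since residual methanol reads as DOC.

Carbon should return close to its usual value. Flag the rescued copper results, as a week on the sorbent may have changed recovery or speciation.

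For future runs, scale up the other steps too. Condition with at least 6 mL of methanol followed by pH 2 water, rinse after loading with about 12 mL of 0.01 M HCl, dry for longer and elute with 10 mL. Run new blanks, because more sorbent and solvent can contribute more copper. If the 200 mg cartridges were not overloading, going back to them is also sensible for 250 mL, with less methanol to evaporate. The 1 g size is better for larger volumes or very humic water.

If recovery remains low after full elution, run one sample on both sizes and send us the results and lot number so we can investigate.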